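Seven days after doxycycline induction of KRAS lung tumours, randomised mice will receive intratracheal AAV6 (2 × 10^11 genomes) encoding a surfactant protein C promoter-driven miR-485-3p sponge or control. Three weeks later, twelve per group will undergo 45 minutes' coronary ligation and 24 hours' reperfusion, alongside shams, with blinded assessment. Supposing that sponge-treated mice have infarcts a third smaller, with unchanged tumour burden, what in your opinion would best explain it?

A microRNA sponge was designed to act within the cell that expresses it. It depends on reaching the cells that make the microRNA and being transcribed there in excess. Those conditions are reasonably met here: airway-delivered AAV6 transduces lung epithelium, early KRAS tumours largely retain alveolar type II identity and surfactant protein C expression, and three weeks allows expression to develop. Tumour division will dilute the episomal vector, but that would weaken an effect rather than create one.

The method also relies on confinement to the intended tissue. AAV6 transduces heart muscle well, so escaped vector might neutralise miR-485-3p directly in the myocardium. However, shrinking infarcts by a third would probably require useful expression in a substantial share of cardiomyocytes. Airway delivery limits cardiac exposure, and the promoter is largely silent there. Together these barriers make direct cardiac action unlikely, as measuring sponge RNA in the heart could confirm.

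The promoter does not distinguish tumour cells from normal type II cells, which is a more substantial limit. Either could supply the relevant signal, and sham surgery does not separate them. This affects whether the benefit can be called tumour-specific, but leaves its pulmonary origin intact. Unchanged tumour burden argues against protection simply through having less cancer, while doxycycline and capsid exposure are shared by both arms.

The best explanation is therefore that miR-485-3p from the tumour-bearing lung epithelium aggravates cardiac ischaemia-reperfusion injury, and that the sponge interrupts this influence independently of tumour growth. The likeliest route is reduced delivery of active microRNA to the heart, plausibly in extracellular vesicles, although a change in another secreted factor controlled by that microRNA remains possible. Lower miR-485-3p in plasma vesicles and myocardium, with unchanged cardiac precursor, would support transfer, and sponge-treated tumour-free mice would show whether the benefit requires the tumour.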